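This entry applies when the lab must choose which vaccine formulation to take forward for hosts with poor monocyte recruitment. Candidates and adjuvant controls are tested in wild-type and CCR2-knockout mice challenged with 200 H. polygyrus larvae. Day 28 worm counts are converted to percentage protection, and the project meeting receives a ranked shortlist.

1. Pilot a few unvaccinated knockouts under humane endpoints, watching closely on days 6–10. They can die with intestinal bleeding on days 7–9 while vaccinated knockouts survive and clear worms, and rates remain uncertain.
2. If any succumb, collect matched samples on days 5–6 to preserve establishment data.
3. Compare vaccinated genotypes directly, and rank candidates by 1 − (vaccinated knockout mean / wild-type adjuvant mean), naming that denominator. Neither calculation needs knockout controls.
4. Tabulate survival and mark lost groups unavailable, because zeros imply clearance and sparse survivors can distort rankings.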